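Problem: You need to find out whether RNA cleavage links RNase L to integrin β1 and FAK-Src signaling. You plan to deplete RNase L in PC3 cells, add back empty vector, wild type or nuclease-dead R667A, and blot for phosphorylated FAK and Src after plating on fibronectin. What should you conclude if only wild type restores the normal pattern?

Solution: That result would leave the question open. R667A fails to restore suppression of migration, yet the apparently inactive activator-binding mutant Y312A succeeds. This precedent involves just one mutant, so try Y312A on your own readout. In the same PC3 cells, check that each mutant's expression matches wild type and measure residual cleavage. Also test a nuclease-domain deletion in knockout cells. Call cleavage dispensable if both the deletion and a mutant without detectable activity rescue. If all the inactive mutants fail, keep a cleavage requirement as your unproven working model.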